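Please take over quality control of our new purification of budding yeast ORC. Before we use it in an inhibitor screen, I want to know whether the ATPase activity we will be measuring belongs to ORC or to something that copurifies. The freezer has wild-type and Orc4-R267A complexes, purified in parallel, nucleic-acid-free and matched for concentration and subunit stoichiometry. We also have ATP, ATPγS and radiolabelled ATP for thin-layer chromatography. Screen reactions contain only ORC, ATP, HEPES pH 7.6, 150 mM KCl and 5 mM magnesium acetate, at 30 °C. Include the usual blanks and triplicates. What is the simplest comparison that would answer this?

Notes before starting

Any ATPase in the tube will release labelled product, so I want a change that silences ORC while leaving a passenger enzyme alone. ATPγS won't do that, because it would compete at most contaminating ATPases too. Orc4-R267A is the selective tool: it removes the arginine finger that Orc4 contributes to the Orc1 active site, crippling hydrolysis while preserving assembly and ATP binding.

Would another ORC site keep working and muddy the comparison? Orc5 binds ATP, but it makes no appreciable contribution to turnover in the yeast complex. Hydrolysis is essentially Orc1's job, so the mutant should fall close to the blank. Cdc6 would complicate that expectation, but we aren't adding any.

Then there is DNA, since origin duplex suppresses ORC's ATPase and single strands stimulate it. Unequal carryover could mimic a mutant effect, but both preparations are free of nucleic acid. ORC also hydrolyses ATP without DNA, so the plain screening buffer is appropriate. Turnover is slow, which makes even trace contamination worth testing for, but radiolabelled ATP is sensitive enough to follow it.

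The remaining way to be fooled is for a contaminant to be present in wild type and missing from the mutant. These complexes were purified in parallel and match in concentration and stoichiometry, and one substitution at a subunit interface is unlikely to change what tags along. I see no reason to commission another purification over that.

So I'll compare equal amounts of wild type and R267A by thin-layer chromatography, in screen buffer at 30 °C and the screen's ATP concentration, with triplicates and no-protein blanks, taking rates from the linear part of a short time course. If wild type is clearly active and the mutant sits near background, I'll be confident the signal is ORC's and release the preparation. Substantial activity shared by both would most likely be a copurifying enzyme, and would mean the material isn't ready for screening.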